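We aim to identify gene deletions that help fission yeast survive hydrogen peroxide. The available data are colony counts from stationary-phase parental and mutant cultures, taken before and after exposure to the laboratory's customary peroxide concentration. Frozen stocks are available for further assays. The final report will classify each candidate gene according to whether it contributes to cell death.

**Rationale.** Classification will require two doses, because the customary one alone could yield false negatives. In budding yeast dying in glucose without other nutrients, a dose well beyond the start of the killing plateau can mask roughly thousandfold protection. Peroxide also changes its mode of killing with dose, but comparable masking in fission yeast is an extrapolation. Step 5 will test it.

1. We will titrate peroxide on the parent from zero through the customary concentration, fixing culture age, density, temperature and exposure time. We will not borrow concentrations from glucose assays.
2. The primary dose will be the lowest that reaches the killing plateau. We will plate larger volumes to verify that the plateau is not the detection limit. If no true plateau appears, we will say so and use two doses with substantial, measurable killing.
3. Every mutant, including earlier negatives, will be tested beside the parent at the primary dose and a higher, more stringent one, normally the customary concentration. We will use independent cultures and peroxide-free controls. Neither replication nor a strong positive control can replace the second dose.
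4. From colony-forming units (CFU), we will calculate S = final CFU / initial CFU, and protection P = log10(S_mutant / S_parent), at each dose.
5. We will estimate P_low − P_high with a 95% confidence interval, using the strain-by-dose interaction in a model of log10 survival. Significance at only one dose will not itself establish a difference.
6. We will measure peroxide remaining in low-dose supernatants, since depletion could imitate rescue. Hits will also undergo reactive oxygen and propidium iodide staining, initially at one hour.
7. Deletions will be reported as protective at both doses, protective in a dose-dependent manner, or without detected protection at the doses tested. Intervals will accompany negatives because modest effects may go undetected. No gene will be called dispensable from the high dose alone.
8. We will repeat the titration if strain background, density or growth phase changes.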